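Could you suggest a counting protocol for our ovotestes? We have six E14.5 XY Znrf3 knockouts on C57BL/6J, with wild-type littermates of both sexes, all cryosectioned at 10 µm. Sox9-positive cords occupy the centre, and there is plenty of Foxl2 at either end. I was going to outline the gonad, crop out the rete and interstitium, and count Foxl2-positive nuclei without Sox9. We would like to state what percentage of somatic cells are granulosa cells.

Add Pax8 to your stain, and treat even faint signal above background as positive. Your mutants have an enlarged population of supporting-like cells that can express Foxl2. These normally sit near the rete but appear to reach the mutant poles, so cropping leaves them in your count. Removing only bright Pax8 cells also fails, because Pax8 is weakest in those with the most Foxl2.

Stain Pax8, Foxl2 and Sox9 together, with Nr5a1 to outline somatic tissue. Mesonephric tubules show that the Pax8 antibody works, while your negative control sets the threshold. Keep separate tallies for each pole, the centre and the mesonephric border.

Label Foxl2 cells lacking Pax8 and Sox9 "candidate granulosa", and list Foxl2/Pax8 cells as possible supporting-like cells. Present 100 × candidates / gonadal somatic cells beside the percentage your original marker rule gives. The difference illustrates ambiguity without bracketing the truth.

Please call these numbers provisional, since the scheme is unvalidated and no known marker separates the types cleanly. A firm percentage needs single-cell RNA sequencing of individual gonads, clustered with stage-matched XX and XY littermates.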